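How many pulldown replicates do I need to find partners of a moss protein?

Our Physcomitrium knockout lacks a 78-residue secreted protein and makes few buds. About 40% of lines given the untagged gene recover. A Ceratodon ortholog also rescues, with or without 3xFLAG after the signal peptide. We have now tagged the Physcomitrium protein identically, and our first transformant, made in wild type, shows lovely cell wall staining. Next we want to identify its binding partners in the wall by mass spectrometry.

Show that your bait rescues the knockout before paying for any replicates. An inactive bait may miss the real partners however often you repeat the pulldown.

Neither encouraging observation settles this. Wall staining shows delivery, which can survive complete loss of activity. The Ceratodon fusion shows only that the Ceratodon protein accepts the tag. You have added roughly 22 mostly charged residues to a very small protein, and its packing or processing at that end may differ from the ortholog's. There is too little evidence to predict the outcome from percent identity, so test it directly.

1. Look at any structure or mutagenesis data for important residues near the insertion. Finding them should lower your hopes.
2. Transform the knockout with your current fusion, a single-FLAG or single-Strep version, and a version tagged at the other end, all in one round. Keep propagating the tagged Ceratodon lines. This step saves the most time if the current bait is dead.
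3. Pilot n = ln(0.05)/ln(1 − p) lines per construct, rounding up. Your untagged rescue fraction of p = 0.4 gives six, enough for a 95% chance of at least one rescuer if the tag is harmless.
4. Count buds alongside wild type, knockout and untagged complement, and check secretion and band size. Abandon a design whose pilot lines secrete intact protein without recovery. Bulk up those that rescue.
5. If no native fusion works, use the Ceratodon fusion for imaging and pulldowns, calling it a surrogate. Its partners are candidates to confirm with the native protein.
6. Before restricting the search to wall extracts, blot wild-type fractions for the untagged protein. An antibody that sees only denatured protein is sufficient. Run compartment markers and a cytoplasmic leakage control.

With a working bait, three or four independent cultures and matched untagged controls are a reasonable start.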